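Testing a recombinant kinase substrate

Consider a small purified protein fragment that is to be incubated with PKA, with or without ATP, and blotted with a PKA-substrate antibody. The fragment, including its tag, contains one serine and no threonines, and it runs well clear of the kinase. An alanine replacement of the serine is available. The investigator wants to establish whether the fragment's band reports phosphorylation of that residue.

A motif antibody's signal is the total from all the phosphorylated sites it recognizes on a protein. The value of a single substitution therefore depends on how many such sites there are. On SIK2 overexpressed in mouse hepatocytes there are several, so the glucagon-induced band withstands individual substitutions and disappears when three or four are combined. In that setting, a remaining band is no reason to reject a candidate.

This fragment offers PKA only one acceptor. The kinase phosphorylates serine and threonine, and replacing the sole serine leaves neither. No second site can sustain the signal, so the ordinary single-mutant comparison is sufficient, with no further mapping or combined mutants.

Incubate equal amounts of normal and mutant fragment with the kinase, each with and without ATP. Blot the four reactions together and measure total fragment in each lane. Divide the phospho-signal by that total, and subtract the corresponding value without ATP. When the normal fragment gains signal and the mutant stays at background, assign the phosphorylation to the serine.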